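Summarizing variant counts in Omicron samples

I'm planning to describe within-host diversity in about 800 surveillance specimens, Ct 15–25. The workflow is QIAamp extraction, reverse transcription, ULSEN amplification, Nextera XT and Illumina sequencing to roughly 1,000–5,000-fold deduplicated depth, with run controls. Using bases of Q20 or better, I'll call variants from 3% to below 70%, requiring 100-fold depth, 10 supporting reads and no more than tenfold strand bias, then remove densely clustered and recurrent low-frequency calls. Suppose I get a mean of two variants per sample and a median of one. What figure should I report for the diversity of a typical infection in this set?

With counts this low, even one false call per sample would matter, so I want to see whether any step could supply it.

I start with extraction and the enzymes. The carrier RNA used with QIAamp should not yield mapped viral variants, but reverse transcriptase and polymerase introduce errors that Q20 filtering cannot see, and deduplication after amplification and tagmentation does not count original genomes. An error in one starting molecule reaches 3% only if a few dozen templates or fewer were copied. At Ct 15–25, I would roughly expect thousands or more, so this should be confined to occasional weak amplicons. At the stated depth, 3% means 30 to 150 reads, well above random sequencing error.

Next I consider the primers, which become part of the product and can misprime or overwrite an Omicron mutation with their own sequence. Tagmentation also covers amplicon ends poorly. These effects can exceed 3%, and primer sequence should be trimmed, but they tend to recur at the same positions, cluster together or favour one strand. Those are the patterns being filtered, and 800 specimens give ample opportunity to recognize recurrence.

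Could the filters themselves remove real diversity? They will discard some true recurrent mutations, but most within-host variants should be private and scattered, so I would not expect that loss to shift the typical count much. A mean above the median is unsurprising for counts bounded at zero, with a minority of more diverse specimens pulling the average up.

I would report a median of one intra-host variant per specimen, at frequencies from 3% to below 70% after filtering. I would give the mean of two alongside it, with the interquartile range and the fraction having none. That describes low detectable diversity at the time of sampling and leaves variants below 3% unmeasured.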